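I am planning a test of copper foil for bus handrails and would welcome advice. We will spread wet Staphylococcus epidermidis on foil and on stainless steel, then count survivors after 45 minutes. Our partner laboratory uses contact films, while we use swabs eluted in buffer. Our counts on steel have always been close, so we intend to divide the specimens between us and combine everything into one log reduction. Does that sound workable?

Keep the two sets of counts apart, because agreement on steel does not carry over to copper. There, films can grow 100–1,000 times more colonies than swabs. The likely reason is that injured bacteria revive on gel but cannot withstand swabbing and elution. A combined result would depend on how many specimens each laboratory took.

Have both laboratories test both metals with matched areas, timing and culture conditions. Report mean log10(steel count) − mean log10(copper count) for each method, treating blanks as below detection. The size of the gap varies by product, and these two figures will reveal yours.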